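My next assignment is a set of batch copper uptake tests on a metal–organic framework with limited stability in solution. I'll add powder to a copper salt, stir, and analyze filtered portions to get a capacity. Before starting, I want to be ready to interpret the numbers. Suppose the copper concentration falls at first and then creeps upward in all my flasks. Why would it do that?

An unstable framework can take copper up fast and later release a portion. ZIF-8 in copper chloride can behave this way, but the picture isn't consistent between labs, so I need evidence from my own system.

I couldn't name the cause from that curve. Perhaps loosely attached copper leaves as the solid transforms. Perhaps dissolution pushes the pH up, forming a copper precipitate that later redissolves or passes the filter. Neither explanation is established, and a new diffraction pattern wouldn't even demonstrate release.

I can still get a defensible capacity. I'll use three flasks plus one without solid, logging pH and immediately filtered copper at 10, 20, 30, 75 and 120 minutes and after a day. Any increase beyond scatter calls for finer filtration of a late sample, and what persists I'll count as release.

The concentration minimum would then exaggerate equilibrium uptake, however repeatable it was. I'll wait for a steady concentration C and report q = (C₀ − C)V/m, with C₀ the starting concentration, V the volume and m the mass originally weighed.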